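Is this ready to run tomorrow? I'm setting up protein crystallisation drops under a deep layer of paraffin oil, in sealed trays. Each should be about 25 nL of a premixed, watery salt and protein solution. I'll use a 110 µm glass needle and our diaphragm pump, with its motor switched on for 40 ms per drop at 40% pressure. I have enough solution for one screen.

People usually ask about evaporation with drops this tiny, but deep paraffin and sealed trays keep that slow.

The part I'd question is asking for a very small output from a mild drive that has to get going afresh each time. If nothing flows below some threshold, a mild drive probably spends an unpredictable share of its time getting there. Brief commands then give hits and misses, and commands long enough to work every time give too much.

In your rig, the motor must fill the line with enough pressure to push the meniscus out into the oil. At reduced pressure, dependable drops tend to start at 45–50 nL. You risk either empty positions or running out of protein halfway through.

So change the settings first. The smallest repeatable drops, near 25 nL, come from full pump pressure applied for 10 ms or less. This is known from just one device, so rehearse with a cheap solution of similar viscosity. Start at 10 ms, cut 1–2 ms at a time, and keep the shortest pulse that fires consistently. Photograph a few drops of the real mixture too, looking for diameters near 363 µm, before you fill the trays.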